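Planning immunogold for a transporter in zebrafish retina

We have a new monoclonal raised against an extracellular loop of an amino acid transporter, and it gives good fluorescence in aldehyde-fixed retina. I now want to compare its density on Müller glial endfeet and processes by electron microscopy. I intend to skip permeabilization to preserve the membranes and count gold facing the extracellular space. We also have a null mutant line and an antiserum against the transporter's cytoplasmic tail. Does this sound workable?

Best answer: Find out which side your monoclonal labels in fixed retina before committing to either choice. The immunogen only gives you a prediction. K57/1 was raised against an extracellular loop of Kv4.2, yet it specifically labels the cytoplasmic side in aldehyde-fixed rodent brain. With such an antibody, your protocol could restrict access to the binding site, and your counting rule would reject most of the remaining signal.

That precedent is qualitative, unexplained and confined to one antibody, so yours may well label the outside. Here is how to tell.

1. Look for electron micrographs of your clone in similarly fixed tissue. If any exist, trust them over the topology diagram.
2. Include a permeabilized pilot. A reasonable starting point is 4% formaldehyde, 0.05% glutaraldehyde and picric acid, followed by sucrose cryoprotection and freeze-thawing.
3. Record gold on both sides of membranes cut cleanly across. Run the tail antiserum in parallel, and compare side and distribution.
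4. Add a technique with different weaknesses. Peroxidase product diffuses but reveals the labeled compartment. SDS-digested freeze-fracture replicas avoid penetration limits and separate the leaflets. Cytoplasmic epitopes normally label the P-face and extracellular ones the E-face, so search both.
5. Process null retina identically, using a marker such as glutamine synthetase to identify Müller cells. If inner labeling disappears in the mutant and matches the tail antiserum, accept it as specific.
6. Only then set your counting rule, using the observed side for both endfeet and processes. If you later double label replicas with antibodies that mark opposite faces, use matched complementary replicas.

When you publish, draw the predicted epitope and the observed label separately. The mutant shows that labeling depends on the transporter, but cannot tell you which epitope is bound or how the protein sits in a living membrane.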